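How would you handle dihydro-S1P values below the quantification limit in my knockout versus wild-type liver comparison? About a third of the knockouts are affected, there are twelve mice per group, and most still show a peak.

I would use the measured concentrations for peaks that meet your detection and identity criteria, and flag them as below the quantification limit. They are imprecise, but more informative than zero or half the limit. Dropping them would bias the knockout mean upwards.

Check that each has the right retention time and qualifier ion, a signal to noise ratio of at least 3, and a signal clearly above the extraction blank. Treat the rest as nondetects.

For the comparison, use an exact Mann-Whitney test with everything below the quantification limit tied at the lowest rank. Provided the limit is common to all samples, your conclusion then does not depend on those uncertain numbers. For a fold change and confidence interval, fit a censored (Tobit) regression to log concentrations, with nondetects censored at the detection limit. Repeat it with all flagged values censored at the quantification limit, using each sample's own limit if tissue weights differed.

Plot every mouse, draw the limit, and use open symbols below it. Report the number affected in each group along with the medians, which remain quantifiable with only four of twelve below the limit.

Reanalysis is only worthwhile if the two fits disagree or the exact fold change matters. In that case, extract more liver or reconstitute in less volume, and add lower calibrators.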